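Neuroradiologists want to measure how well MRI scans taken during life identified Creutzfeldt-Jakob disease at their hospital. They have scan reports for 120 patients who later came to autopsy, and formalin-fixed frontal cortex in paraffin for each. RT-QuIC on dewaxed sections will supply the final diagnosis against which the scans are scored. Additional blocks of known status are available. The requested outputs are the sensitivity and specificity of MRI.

A quick tally of every reactive brain would blame MRI for missing disease that some patients never had. Suppose T diseased and F unaffected patients are labeled positive. If MRI has sensitivity s and false positive rate f, and assay errors are unrelated to the scans, its apparent sensitivity is (sT + fF)/(T + F). Each false label drags the estimate toward f, so the procedure follows from what produces F.

One contribution arises during sectioning, when prions pass between blocks. These seeds can survive into every repeat, even a new homogenate. Therefore deface each block with one new blade, sample with a second, and recut suspect specimens the same way.

Another arises in the well. Fixed tissue can seed about a thousandfold less than frozen, which invites heavy loading, and after dewaxing there is little inhibition to prevent it. At 10⁻² and 10⁻³, however, negatives react in some laboratories. Since these events are sporadic, measuring them takes dozens of negatives, matched in preparation and formic acid treatment. Titrate them with strong and weak positives from 10⁻² to 10⁻⁸.

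Diluting also loses real cases, so recut and retest reactive negatives first. Only then fix the one dilution giving the widest separation. Take 10⁻⁴ tissue as the initial candidate: dilute 10% homogenate 1:1,000 in PBS with 0.1% SDS and N-2, and put 2 µL into 98 µL in four wells.

Let x be a sample's mean well maximum at constant reader settings. Background defines the limit L = mean(negative x) + 5 × SD(negative x). Because chance reactions usually affect one well and may not repeat, require both x > L and at least two rising wells. If only one rises, add four and evaluate all eight.

Settings flatter the samples used to select them, so test them on independent known blocks. Refer patients reactive only at 10⁻² or 10⁻³ for immunohistochemistry. Then calculate sensitivity as the MRI-positive fraction of tissue-positive patients, and specificity as the MRI-negative fraction of tissue-negative patients, reporting unresolved cases separately.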